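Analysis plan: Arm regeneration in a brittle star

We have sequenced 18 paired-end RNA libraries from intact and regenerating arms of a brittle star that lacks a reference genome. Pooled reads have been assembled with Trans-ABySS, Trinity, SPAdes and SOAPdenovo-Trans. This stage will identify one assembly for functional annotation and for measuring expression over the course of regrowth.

Assemblers infer transcripts from short, ambiguous overlaps. Keeping many alternative paths tends to yield complete but redundant output, while cautious reconstruction can leave fragments. RSEM-EVAL tends to favor the former, tolerating duplicates and misassemblies despite its size penalty, whereas TransRate can favor the latter. Either alone would largely fix our selection in advance.

We will therefore compute both from identical reads on contigs of at least 200 bases. Because reports conflict on how often the rankings diverge, we will check their agreement here.

All four BUSCO fractions will be recorded, since a completeness threshold also admits redundancy. Candidates clearly deficient in complete BUSCOs, or in proteins nearly covered by individual contigs, will be excluded. Among comparably complete candidates, we will select the least redundant by duplicated BUSCOs and TransRate's uncovered bases.

Should only redundant assemblies qualify, we will cluster and reevaluate them, accepting a poorer RSEM-EVAL score if duplication falls and complete genes persist. Contigs matching unrelated proteins will be inspected. We will report both scores and the compromise, noting that this rule's benefit to expression estimates is untested.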